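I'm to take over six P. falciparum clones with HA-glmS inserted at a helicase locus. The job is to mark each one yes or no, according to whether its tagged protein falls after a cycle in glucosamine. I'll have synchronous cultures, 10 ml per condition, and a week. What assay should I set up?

Each clone would be its own reference, and an edited reference needn't be a normal one. Inserting this cassette can raise expression, for unknown reasons, so that a large drop still leaves nearly wild-type protein. That could well happen here.

To mislead me, though, it needs a conclusion about normal levels, and I'm only asked whether the switch responds. A fall from 250 units to 75 earns the same yes as a fall from 100 to 30.

The ordinary anti-HA blot will do. I'll split each clone with and without glucosamine, harvest at matching stages, normalise to a loading control, and record the reduction relative to that clone untreated.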